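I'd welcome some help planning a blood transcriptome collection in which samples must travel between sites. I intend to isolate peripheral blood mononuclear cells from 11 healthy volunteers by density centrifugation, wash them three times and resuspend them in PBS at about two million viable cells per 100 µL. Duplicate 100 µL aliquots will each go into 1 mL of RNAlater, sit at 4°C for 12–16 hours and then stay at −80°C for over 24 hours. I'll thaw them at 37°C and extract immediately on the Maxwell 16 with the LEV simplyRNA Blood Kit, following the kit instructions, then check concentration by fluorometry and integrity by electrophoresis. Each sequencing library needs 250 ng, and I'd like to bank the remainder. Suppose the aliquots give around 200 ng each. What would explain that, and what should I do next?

RNAlater is a dense, concentrated salt solution that protects RNA by precipitating proteins, including RNases. Tissue can simply be lifted out of it, but suspended cells must be pelleted, and they sediment poorly at ordinary cell-spinning speeds. The Maxwell kit expects a cell pellet in a small volume of homogenization solution, so leftover preservative can also disturb lysis and capture on the magnetic particles.

Could that explain your yield? Two million PBMCs should give roughly 1–2 µg of RNA, so 200 ng means losing about 80–90%. Your cells sit in a suspension that is about 90% RNAlater, and you have no step adapted to recover them from it. Cell loss with the supernatant, salt carryover or both are therefore the likeliest causes. Degradation is less likely, particularly if the electrophoresis traces look good.

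Before collecting from all 11 volunteers, split one donor's cells three ways. Process one part as planned. Dilute a second, after RNAlater storage, with at least an equal volume of cold PBS, spin at roughly 3,000–5,000 × g and remove all the liquid before lysis. Pellet the third fresh, lyse it in the kit's homogenization solution with thioglycerol and freeze it at −80°C.

I expect direct lysis to perform best, and those lysates can travel on dry ice. For samples already extracted, pooling duplicates gives about 400 ng, enough for one library with only 150 ng to bank.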